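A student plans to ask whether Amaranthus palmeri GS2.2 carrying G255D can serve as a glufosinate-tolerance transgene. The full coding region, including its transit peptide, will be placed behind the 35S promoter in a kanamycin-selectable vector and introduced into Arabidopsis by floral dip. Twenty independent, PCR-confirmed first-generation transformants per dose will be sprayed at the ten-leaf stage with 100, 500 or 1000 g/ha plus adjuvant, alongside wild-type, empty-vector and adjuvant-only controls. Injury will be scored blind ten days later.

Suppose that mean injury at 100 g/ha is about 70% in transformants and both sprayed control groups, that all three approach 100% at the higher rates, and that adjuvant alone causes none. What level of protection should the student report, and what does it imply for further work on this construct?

Consider what a transformant's leaf experiences after spraying. Glufosinate enters over the following hours and inactivates native glutamine synthetase in both cytosol and chloroplast. In the light, photorespiration keeps running, ammonia and reactive oxygen species accumulate, and membranes begin to fail. To protect that leaf, the introduced enzyme must already be in the chloroplast, escape inhibition and work fast enough to carry the load. Ten days is ample time for success or failure to show.

Could an Amaranthus enzyme simply be unable to work in Arabidopsis? The mismatch would have to remove most of its activity, yet GS2 is highly conserved, transit peptides generally function across flowering plants, and the enzyme meets the same substrates in a very similar stroma. That is an unlikely explanation. Individual plants may express the transgene poorly, since PCR proves only its presence, but twenty independent 35S insertions per dose should include several good expressers.

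The plants might also be overwhelmed before protection can show. That could apply at 500 and 1000 g/ha, where injury is at the ceiling. At 100 g/ha, however, 70% injury leaves plenty of room for improvement. The matching wild-type and empty-vector scores also suggest that earlier selection and transplanting have not altered sensitivity.

The student should report no detectable protection at any tested rate, with about 70% injury at 100 g/ha regardless of construct and near-complete injury above that. This construct does not merit further development as a tolerance transgene as it stands. Before shelving it, I would check the individual scores for a protected minority and confirm protein in a few plants. The result does not establish that G255D is inhibitor-sensitive, because an insensitive but catalytically weak enzyme would fail too. An assay of purified mutant and wild-type enzymes would settle that, if the mechanism matters.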